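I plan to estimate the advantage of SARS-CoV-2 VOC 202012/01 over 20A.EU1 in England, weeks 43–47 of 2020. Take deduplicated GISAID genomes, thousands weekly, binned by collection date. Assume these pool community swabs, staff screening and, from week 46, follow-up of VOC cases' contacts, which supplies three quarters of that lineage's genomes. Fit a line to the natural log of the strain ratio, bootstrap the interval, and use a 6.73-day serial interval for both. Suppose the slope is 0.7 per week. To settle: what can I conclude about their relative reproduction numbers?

The slope of the log ratio measures the difference in growth rates, provided the relative chance of sequencing each lineage stays constant. Taken at face value, with a fixed generation interval, the reproduction number ratio is exp(0.7 × 6.73/7), or about 2.0.

Does the targeted sampling break that condition? Staff screening is blind to lineage, and any steady bias moves only the intercept. Contact follow-up is different, because it selects for the VOC and begins partway through. If it supplies three quarters of VOC genomes in weeks 46 and 47, it multiplies those counts by four and adds ln 4, or 1.39, to the last two points.

With weeks coded −2 to +2, that step adds (1 + 2) × 1.39/10, or about 0.42 per week, to an unweighted fit. That is roughly 60% of the observed slope. The remainder, about 0.28 per week, gives a ratio near 1.3. This correction is rough, since it depends on the weekly share from tracing and on how many contacts would have been sampled anyway. Bootstrapping and large counts cannot remove the bias, and deduplication leaves it intact because contacts are different people.

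Next step: obtain the reason for sampling, drop the follow-up genomes and refit on community swabs, ideally by region.

Conclusion: these data do not support a doubled reproduction number. They suggest a smaller VOC advantage, roughly 30%, which needs the refit before it can be reported with an interval.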